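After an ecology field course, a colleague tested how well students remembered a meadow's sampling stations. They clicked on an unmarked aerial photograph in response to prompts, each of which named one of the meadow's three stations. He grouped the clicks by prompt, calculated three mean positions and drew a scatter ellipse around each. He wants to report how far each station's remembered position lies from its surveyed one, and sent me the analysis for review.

Keep the three means, and report each one's distance and direction from the surveyed station, with intervals from resampling students. A preset number of centers causes trouble when it stands in for an unknown number of regions attracting memories of arbitrary dots. In that case, you would feed responses through chains of fresh viewers and estimate the full density. Here every click answers a prompt naming one of three real stations, so both the count and the grouping are known. Your summary answers the question as it stands.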